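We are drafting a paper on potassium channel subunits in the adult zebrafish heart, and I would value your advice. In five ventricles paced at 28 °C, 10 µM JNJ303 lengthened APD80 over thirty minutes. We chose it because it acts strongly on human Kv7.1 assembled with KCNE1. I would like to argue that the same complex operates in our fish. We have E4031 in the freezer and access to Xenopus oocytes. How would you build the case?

What stands out is that your potency information comes from the human channel. On zebrafish Kv7.1/KCNE1, JNJ303 is over a thousand times weaker, with an IC50 beyond 100 µM. Your effect probably involves another target and supports no inference about KCNE1.

Locate the delay first. For each ventricle, take ten-beat averages and work out APD80 − APD25 and APD25/APD80, alongside time-matched controls. Inhibiting IKs should increase the difference and decrease the ratio.

Then use your E4031 at 10 µM for half an hour. When APD has stabilized, keep it flowing and introduce JNJ303. An IKs blocker should now produce greater prolongation. Expect JNJ303 to show neither late slowing nor enhancement, although that expectation rests on small samples and deserves your own test.

Finally, clamp oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, as native channels may mostly lack it. Include chromanol 293B as a working blocker. Claim IKs only where all three approaches agree, and describe a purely early delay as suggesting an unidentified target.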